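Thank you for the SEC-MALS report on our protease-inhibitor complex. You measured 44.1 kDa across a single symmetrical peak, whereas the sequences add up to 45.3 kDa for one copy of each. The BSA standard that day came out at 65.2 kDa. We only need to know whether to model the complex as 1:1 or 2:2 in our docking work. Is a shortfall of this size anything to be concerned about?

No, the shortfall is nothing to worry about, and you should model the complex as 1:1. A 2:2 complex would be 90.6 kDa, about twice what we measured.

Your value is 2.6% below the sequence mass, within the roughly 5% accuracy usual for SEC-MALS. BSA also read about 1.8% below its expected 66.4 kDa, so much of the difference probably reflects a small shared offset in calibration or the assumed refractive index increment.

The single symmetrical peak is also consistent with one well-behaved species, so there is no need for a repeat. For your methods, you can report a measured mass of 44.1 kDa against 45.3 kDa calculated for the 1:1 complex.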